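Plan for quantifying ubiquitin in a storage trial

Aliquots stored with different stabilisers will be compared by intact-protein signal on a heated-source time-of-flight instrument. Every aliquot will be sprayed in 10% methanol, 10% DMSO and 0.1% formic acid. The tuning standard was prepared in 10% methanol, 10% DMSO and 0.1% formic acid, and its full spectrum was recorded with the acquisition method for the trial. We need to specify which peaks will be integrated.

We will take the charge states directly from the existing tuning spectrum, choosing the three adjacent peaks with the greatest combined area. Their windows will be centred at m/z = M/z + 1.007, where M is the average mass of ubiquitin, and will stay fixed throughout the trial.

Tuning peaks can mislead when samples contain DMSO that the standard lacked. In a heated source, around 5–15% may lower the charge of even an acid-unfolded protein, by a couple of charges or so at the high end. Laboratories do not all find this, which is why it has to be checked in the solvent being sprayed. Our standard already provides that check, since it contains the same 10% DMSO as every aliquot. Whatever the solvent does to ubiquitin is present in the recorded envelope, and applying a downward correction would move the windows off the best peaks.

No further solvent series is needed. We will run the routine standard with each batch and report each aliquot's summed area relative to it.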